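To count the vesicles that a nerve releases, physiologists divide its response by the average spontaneous blip, supposedly one vesicle's worth. At overexcitable fly synapses, a blip probably often contains several, so the count comes out low.

To estimate fish stocks, spotters log patches of schools. They may record distant neighbours as one patch, making sightings fewer and bigger although no extra fish are missed. The mechanisms differ, but both methods can enter a group as an individual.

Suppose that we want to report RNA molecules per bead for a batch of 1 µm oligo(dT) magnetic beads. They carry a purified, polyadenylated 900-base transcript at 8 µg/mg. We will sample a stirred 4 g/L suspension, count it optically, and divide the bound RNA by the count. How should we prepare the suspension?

This division also trusts each detected object to be one unit. When units travel together, the denominator shrinks and each is credited with its companions' share. A bead clump, like a compound blip or a lumped sighting, registers once, so the batch would seem to bind more RNA per bead than it does.

Which liquid keeps beads apart has to be learned by measurement. Electrostatics favours deionized water, yet there these loaded beads form clumps of about 6 µm within minutes, despite vigorous stirring. In salty binding buffer with the detergent SDS they stay near 1.1 µm, probably because SDS coats them.

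Use Tris buffer with 0.5 M LiCl and 1% SDS, including for dilutions. Probe-sonicate for one minute at about 50 kW/m³, and confirm single beads under a microscope just before counting.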